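To show that a drug stops immune cells shedding the receptor CD16a, researchers stain for what remains on them. In antibody-treated mice this works on blood natural killer cells, but immune cells inside tumours can show less receptor despite the drug, probably because synthesis and internalisation also change.

Counting adjacent sister astrocytes to estimate division in mouse cortex has a similar weakness. Pairs separate more slowly as the brain matures, and some probably stall, making old divisions look new. Each measurement credits one process with a level that several control.

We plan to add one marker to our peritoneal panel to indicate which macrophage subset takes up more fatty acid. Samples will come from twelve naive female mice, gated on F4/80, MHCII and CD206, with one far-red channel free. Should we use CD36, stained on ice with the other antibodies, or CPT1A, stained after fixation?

The first option reads activity from a single pool that can be drained as well as filled. Unequal drainage can invert a comparison. Our two subsets are like the two tissues or ages, and internalisation probably empties the surface pool unequally, so we would wrongly favour the large residents.

Choose CPT1A, an enzyme of fat breakdown, because it happens to track uptake in these cells. Small MHCII+CD206+ macrophages have more of it and take up more BODIPY C16, despite weaker cold CD36 staining. MHCII-high cells also gain surface CD36 within 20 minutes at 37 °C.

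1. Stain the subset markers, then fix and permeabilise.
2. Stain CPT1A for two hours at 4 °C with Fc block.
3. Since an enzyme level is only a guide, confirm the ranking on live aliquots with 5 µM BODIPY C16 in RPMI with 0.5 mM BSA for 20 minutes at 37 °C.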